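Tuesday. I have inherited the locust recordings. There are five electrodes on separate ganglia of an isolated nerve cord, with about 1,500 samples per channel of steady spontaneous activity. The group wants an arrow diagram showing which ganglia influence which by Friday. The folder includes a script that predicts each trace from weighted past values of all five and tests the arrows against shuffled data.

That script computes partial directed coherence (PDC), which assumes linear coupling. Synapses saturate, so I can't assume that. A couple of nonlinear links could scatter false arrows across the whole cord, perhaps because the model borrows other channels as proxies for inputs it can't represent. Phase shuffling would destroy those relationships too, leaving the arrows looking significant.

I'll therefore add partial mutual information on mixed embedding (PMIME), with lags covering the slowest plausible pathway. For each ganglion, I'll keep selecting the lagged variable that adds most conditional information about its future, using nearest-neighbour estimates, until the gain is insignificant. Other ganglia that contribute count as drivers.

If PDC is far denser and disagrees badly, I'll distrust all of it, even the linear-looking parts. Before preferring PMIME, though, I must ask whether coupling is confined to a motor rhythm's band, where PMIME could fail. If it looks both band-limited and nonlinear, Friday's answer is "unresolved".

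The evidence is thin and labs disagree, so I'll first test both on known networks simulated with our length and spectra.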